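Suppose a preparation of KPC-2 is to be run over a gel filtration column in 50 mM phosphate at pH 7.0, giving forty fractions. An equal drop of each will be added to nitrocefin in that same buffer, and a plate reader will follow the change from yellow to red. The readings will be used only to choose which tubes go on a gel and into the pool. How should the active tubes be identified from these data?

Keep the phosphate, and pick the tubes that turn nitrocefin red fastest. The reason follows from how the signal is produced.

The color develops as enzyme hydrolyzes substrate. With enzyme concentration [E] and substrate concentration [S], the initial rate is v = kcat[E][S]/(Km + [S]).

Phosphate competitively inhibits KPC-2 at pH 7, with an apparent Ki of about 7 mM. For a phosphate concentration [P], the rate becomes v = kcat[E][S]/(Km(1 + [P]/Ki) + [S]). This matters when someone wants a kinetic constant or an inhibitor's potency, since concentrated phosphate inflates Km, and the IC50 of avibactam or clavulanate, severalfold. Substrate kinetics would call for 10 mM HEPES with 150 mM NaCl and a check across buffer concentrations.

Here, however, the only question is where the enzyme is. Every well has the same substrate concentration, buffer and pH, so everything except [E] collapses into one constant, and v = c[E]. For any two fractions, v1/v2 = [E]1/[E]2. Phosphate lowers c, but c cancels, and it would cancel just as well if a general salt effect contributed to the slowing. The peak stays in the same tubes, and KPC-2 remains clearly active in phosphate, so there is plenty of color to see.

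The procedure is therefore the ordinary one.

1. Put the same volume and concentration of nitrocefin in every well, including a blank that will receive only column buffer.
2. Add an equal volume of each fraction, mix, and follow absorbance near 486 nm.
3. Take the early, straight part of each trace and subtract the blank's slope. If a well reddens too fast to read, dilute that fraction in column buffer and allow for the dilution.
4. Plot slope against fraction number, and run the peak fractions on the gel.

No buffer change or extra series is needed. Pool the tubes that are both active and clean.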